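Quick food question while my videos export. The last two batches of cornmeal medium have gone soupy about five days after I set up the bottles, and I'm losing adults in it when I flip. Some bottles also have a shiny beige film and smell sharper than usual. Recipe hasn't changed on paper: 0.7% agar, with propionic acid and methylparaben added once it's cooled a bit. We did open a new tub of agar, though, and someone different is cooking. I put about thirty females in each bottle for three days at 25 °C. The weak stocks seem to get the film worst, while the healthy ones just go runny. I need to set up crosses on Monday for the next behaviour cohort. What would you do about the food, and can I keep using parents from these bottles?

I'd cook a firmer batch before Monday and use fewer parents. Most likely, 0.7% is marginal with the new agar, or it isn't being fully dissolved, and the food collapses once larvae start churning it. The film and sharp smell suggest bacteria or yeast as well, which flourish where there are too few larvae to keep them down.

1. Raise the agar to 0.9 or 1% and watch the next cook. It needs a proper boil and about ten minutes of simmering. Check the water volume and preservative doses, and add the preservatives at about 60 °C, since hot acid weakens agar. Let the bottles dry under gauze before plugging.

2. To find the cause, pour a few vials at 0.7% with each agar, if any old remains, cooked identically. If only the new one is soft, blame the tub, and if both set well, suspect the cooking. Keep some without flies at 25 °C, because film on those implicates the kitchen or containers.

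3. Cut back to 15 to 20 females for two days in healthy stocks. Keep weak stocks in vials, where the larvae will be denser. A piece of sterile filter paper pushed into wet food will save adults in the meantime.

You can use vigorous parents from bottles that are merely runny. Collect them by standing a fresh bottle on top and letting them climb, so the food stays put. Avoid filmed bottles where possible, as adults carry the microbes with them. If you need those stocks, flip them daily for two or three days before crossing, and keep backups.

Should the film return, dechorionate embryos in half-strength household bleach for two to three minutes, rinse, and restart on fresh food. Bleaching and antibiotics both alter the microbiota, so keep them out of this behaviour cohort, and rear all its genotypes on the same batch at matched density.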